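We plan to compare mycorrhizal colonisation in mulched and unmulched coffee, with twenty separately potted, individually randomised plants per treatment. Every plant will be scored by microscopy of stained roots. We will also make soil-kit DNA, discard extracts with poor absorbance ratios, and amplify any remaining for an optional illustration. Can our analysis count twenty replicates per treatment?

Pseudoreplication is the obvious worry, but each plant has its own pot and its own random assignment.

Your purity rule does resemble a troublesome kind of filter, which removes valid samples for looking atypical. Coffee-root kit extracts can amplify with A260/280 near 1.1 and A260/230 near 0.3, even where slightly purer-looking CTAB extracts fail. A survey scored by PCR would therefore lose good replicates unless trial amplification decided what to keep.

For that loss to affect a comparison, however, the discarded extracts must be the source of its data. Yours come from the microscope, so you could throw away every tube and still have forty scores. Go ahead with twenty replicates per treatment, entering one colonisation percentage for each plant.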